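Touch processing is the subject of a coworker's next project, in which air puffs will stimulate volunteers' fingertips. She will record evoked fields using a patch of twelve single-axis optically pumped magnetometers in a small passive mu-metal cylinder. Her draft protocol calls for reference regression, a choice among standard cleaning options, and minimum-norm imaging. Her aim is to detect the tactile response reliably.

Most people would first choose whichever cleaning preserves the largest peak. That could exclude first-order homogeneous field correction, which subtracts uniform-looking fields. On such equipment it roughly halves the median nerve N20m at the sensors while generally raising sensor and source signal-to-noise ratio (SNR). Whether air-puff responses benefit isn't established.

After regression, she should run matched analyses of the same trials, with and without correction, comparing SNR as |peak mean − baseline mean| / baseline standard deviation. Even with reduced amplitude, it belongs in her protocol if SNR generally rises and peaks near somatosensory cortex.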